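A pharmacologist would naturally assume that injecting a poorly absorbed antibiotic spares a rat's gut bacteria, making a clean control for oral dosing. Yet repeated abdominal injections of vancomycin shift bacteria-linked blood metabolites much as oral doses do, possibly by reaching the intestine in bile. Subtracting that arm can understate the bacteria's role.

Any reference that shares a treatment's effect conceals part of it, a point worth remembering when you bring us a request like this.

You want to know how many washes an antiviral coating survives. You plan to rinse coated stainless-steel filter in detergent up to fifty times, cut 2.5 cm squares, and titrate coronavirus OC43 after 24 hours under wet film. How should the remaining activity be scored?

Scoring against uncoated filter would repeat the injection problem. In these conditions bare steel filter can itself lower recoverable OC43 by about 4.5 log beyond the loss on plastic. An intact coating could score zero, as would one that had washed away, so you could not tell when it failed.

We advise including at least three sterile plastic dishes, inoculated and incubated alongside the squares, to separate natural decay from the steel's contribution. That alone won't measure durability, since metal exposed by washing could stand in for lost coating. Also place 75 µL on coated filter, equally washed bare filter and plastic, and recover it once dry, after about three hours in the cabinet. The steel should then be inactive. Confirm that it matches plastic, and plot the bare-minus-coated log titre against wash number.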